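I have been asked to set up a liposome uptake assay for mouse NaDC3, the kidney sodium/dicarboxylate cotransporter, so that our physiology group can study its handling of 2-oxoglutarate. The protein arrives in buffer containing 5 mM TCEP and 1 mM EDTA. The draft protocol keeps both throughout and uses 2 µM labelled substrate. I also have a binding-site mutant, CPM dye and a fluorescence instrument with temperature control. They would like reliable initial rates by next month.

My substrate binds through two carboxylates, and TCEP has three. I cannot rule it out on size, since two arms might occupy the site with the remainder in solvent. As drafted, this assay could read close to blank with perfectly good protein.

For competition, the remaining activity is (Km + S)/(Km(1 + I/Ki) + S), where S is substrate concentration, I is additive concentration and Ki is its inhibition constant. With S far below Km, a hypothetical Ki of 0.5 mM leaves about a tenth at 5 mM.

First, I will flag everything with at least two acidic groups, including storage buffer carryover. EDTA qualifies, although not every polycarboxylate binds.

Second, and most importantly, I will remove the TCEP. If reductant proves necessary, I will begin with β-mercaptoethanol or at most 0.5 mM TCEP. That ceiling comes from one bacterial protein and needs verifying here.

Third, I will titrate each suspect against additive-free and protein-free controls at matched final pH, sodium and potassium, accepting only levels that preserve the initial rate. TCEP hydrochloride is acidic and its binding mode is unknown, so I need correct pH and rescue by extra substrate before claiming competition.

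Fourth, I will check for redox effects with equimolar β-mercaptoethanol, plus an active cysteine-free variant if one exists.

Fifth, I will look for a melting temperature shift with 10 mM neutralised compound, using succinate as the positive control. I will include about 50 mM sodium, since very low sodium or high salt can hide shifts. Shifts may require a hundred times Km, so they will not give me affinities.

Sixth, I will run melts without protein, because TCEP raises CPM background. If the transition is obscured, I can increase protein to 8 µg per 50 µl.

Finally, I will repeat the melts with the mutant, after confirming that it folds. A much smaller shift would point to the substrate site.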